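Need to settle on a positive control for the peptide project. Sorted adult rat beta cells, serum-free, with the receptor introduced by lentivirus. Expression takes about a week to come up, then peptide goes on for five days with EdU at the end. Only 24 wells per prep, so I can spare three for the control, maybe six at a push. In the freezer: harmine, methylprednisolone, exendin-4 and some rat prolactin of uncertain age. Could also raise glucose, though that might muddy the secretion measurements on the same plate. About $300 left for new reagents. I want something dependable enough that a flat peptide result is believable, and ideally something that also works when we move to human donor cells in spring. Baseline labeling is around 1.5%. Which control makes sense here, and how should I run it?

Use harmine at 10 µM, since it works in both rat and human beta cells. Methylprednisolone, exendin-4 and prolactin are unreliable in human cells, and raising glucose would confound secretion. Your week's wait also counts against methylprednisolone, since serum-free rat beta cells can stop responding to it by day 6 while looking healthy.

Give three transduced wells harmine for the same five days, refreshing alongside the peptide, with 0.1% DMSO throughout and EdU at 10 µM for the last 24 hours, or your baseline's usual pulse. Count at least 2,000 cells per well, require a doubling over vehicle, and exclude these wells from secretion comparisons. Try 3 to 5 µM if cells suffer. Whether other mitogens fade with culture age is uncertain, so if harmine is flat, compare day 1 and day 7 starts. In human cells, expect roughly 1 to 3% labeling.

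Harmine only shows that the cells can respond. To make a flat peptide result believable, spend the other three wells and the $300 confirming receptor expression and signaling, ideally with a known agonist.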